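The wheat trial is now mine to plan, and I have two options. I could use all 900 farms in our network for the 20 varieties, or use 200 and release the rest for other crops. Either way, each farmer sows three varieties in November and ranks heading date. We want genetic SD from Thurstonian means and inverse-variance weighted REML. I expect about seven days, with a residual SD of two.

My instinct is that such a strong signal needs few replicates. But I'll be recording only who beats whom, and trying to recover by how much. That depends on noise occasionally overturning the true order. The further out an entry lies, the rarer those events, the larger its variance and the smaller its weight. A strong signal can therefore erase its own tails.

My ratio is 3.5. With 200 farms, each wheat appears 30 times, and the earliest and latest may scarcely ever be displaced. I'd get a good sequence of heading dates, but REML would listen mostly to the middling varieties, and I'd probably report too little genetic variation.

The smaller trial would generally do if genetic SD were under twice residual SD. Above that, the two-stage estimate tends to be low and I may need more than 100 farms per variety, so I'll take the 900, which gives 135 each. I can't assume even that is enough. Before packing seed, I'll simulate it at ratios of 3.5 and five, rank the values and rerun both stages, logging bias and failures. If the real quasi-variances still shoot up at either end, I'll leave every variety in and report only the order until we can add replicates.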